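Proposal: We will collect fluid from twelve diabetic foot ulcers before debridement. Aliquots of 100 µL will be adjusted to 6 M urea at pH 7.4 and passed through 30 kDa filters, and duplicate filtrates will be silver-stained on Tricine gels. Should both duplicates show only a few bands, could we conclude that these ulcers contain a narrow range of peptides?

Review: The claim concerns the whole fluid, but the evidence comes only from what a solvent carries out of it. Material that stays attached is missed consistently, so duplicates offer no protection. Microbiologists meet this when measuring bacterial films by dissolving their stain in ethanol: some films hold dye back, and precise readings conceal a real increase.

Here urea is the solvent, and peptides probably remain on the retained proteins or the membrane. The gel would understate diversity, and you would attribute a weakness of the preparation to the ulcers.

So no, because urea alone is known to give few bands from peptide-rich wound fluid, and fewer identifications by mass spectrometry too. Please reserve fluid for re-extraction. Prepare parallel aliquots with urea alone, urea with 0.05% RapiGest, and urea with 0.1% trifluoroacetic acid, incubating for 30 minutes before the spin. If either additive enriches the pattern, extraction was limiting, and all twelve samples need the better buffer. Until then, describe the bands only as what urea recovered.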